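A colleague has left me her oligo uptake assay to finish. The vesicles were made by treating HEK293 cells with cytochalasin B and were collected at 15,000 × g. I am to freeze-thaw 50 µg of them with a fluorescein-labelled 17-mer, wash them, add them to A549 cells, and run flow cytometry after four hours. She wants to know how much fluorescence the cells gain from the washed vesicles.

The standard move is to pellet away from the free oligo, and its weakness is that ultracentrifuging a small prep of natural vesicles can lose almost the entire signal. Mine, though, were induced with cytochalasin B. They are large enough to pellet at moderate speed, so no ultracentrifugation is involved and I can wash as planned. I will spin at 15,000 × g for 30 minutes, discard the supernatant, resuspend in medium, and treat the cells. At four hours I will wash the cells and report their fluorescence above untreated controls, together with percent positive.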